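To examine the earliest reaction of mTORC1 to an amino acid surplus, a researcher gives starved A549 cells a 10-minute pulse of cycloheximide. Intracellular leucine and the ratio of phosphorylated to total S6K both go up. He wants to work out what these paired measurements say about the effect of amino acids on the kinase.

A protein's level holds steady when synthesis matches degradation. Remove synthesis, and each half-life removes half of what remains, so the fraction lost is 1 − 2^(−time/half-life).

Apply this to NPRL2, which helps GATOR1 suppress mTORC1. A 15-minute half-life gives 1 − 2^(−10/15), or about 37% lost during his pulse. Keeping losses under 10% would require a pulse shorter than −15 × log2(0.9), roughly two minutes. Leucine and phosphorylation could thus rise together partly because one drug both spares amino acids and removes an inhibitor.

It follows that he should change amino acids without the drug. After 50 minutes of amino acid starvation, he should add a warm, neutral mixture, glutamine included, to normal medium levels, keeping serum and glucose constant. Ten minutes later, he should compare phospho-T389/total S6K with mock-treated starved cultures.

The assumed half-life describes tagged, overexpressed protein in one cell line, so his actual bias is unknown. To investigate it, he can measure endogenous NPRL2, amino acids and phosphorylation after 0, 5, 10, 15 and 30 minutes of drug or vehicle.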